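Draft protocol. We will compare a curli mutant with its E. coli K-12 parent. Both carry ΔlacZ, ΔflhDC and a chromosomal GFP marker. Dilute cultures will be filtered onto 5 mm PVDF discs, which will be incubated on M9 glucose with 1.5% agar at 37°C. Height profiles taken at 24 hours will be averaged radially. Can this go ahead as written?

Comments. A filter separates the cells from the gel that would ordinarily confine them, and confinement need not carry across an intervening sheet. Flagellated K-12 can travel on PVDF even over hard agar, producing skewed colonies that average badly.

Such travel needs flagella, however. Both of your strains lack *flhDC*, the master regulator required to express the flagellar genes, so they build none. The agar has no swimming to prevent, and you can proceed with the strains you have.

1. Deposit the cells at a dilution giving single, well-separated founders.
2. Lay each disc on the agar immediately, cells upward.
3. Grow both strains for 24 hours at 37°C.
4. Measure the outer surfaces, average radially, and compare height, diameter and local slope.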